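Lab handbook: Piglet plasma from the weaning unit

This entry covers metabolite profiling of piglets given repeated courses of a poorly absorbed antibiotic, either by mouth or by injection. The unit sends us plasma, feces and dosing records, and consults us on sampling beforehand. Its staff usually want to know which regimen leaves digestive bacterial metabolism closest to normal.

1. Treat injected piglets as possibly gut-exposed. Route alone guarantees nothing: in rats, repeated intraperitoneal vancomycin depresses secondary bile acids and hippuric acid despite leaving mostly in urine.
2. Assay fecal drug and community composition for both routes, because the rat evidence is thin and pigs need their own verification. Stable composition does not guarantee stable metabolites.
3. Request untreated animals, a vehicle group per route and three identically timed, fasted bleeds. Bile acids vary enormously, so size groups from a pilot.
4. Model log10(value / concurrent untreated median) with treatment and day fixed and piglet random. Contrast each regimen with its vehicle to remove handling effects.
5. Cluster responsive metabolites' t-values by Ward's method. If injected and oral groups join, and several secondary bile acids stay down, do not report injection as gut-sparing or subtract it as a baseline.
6. Look for increased taurine-conjugated primary bile acids, which track gut exposure more selectively than hippuric acid. Microbial effects can occur without that increase.
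7. Review kidney injury markers, since hippuric acid reflects host physiology too.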